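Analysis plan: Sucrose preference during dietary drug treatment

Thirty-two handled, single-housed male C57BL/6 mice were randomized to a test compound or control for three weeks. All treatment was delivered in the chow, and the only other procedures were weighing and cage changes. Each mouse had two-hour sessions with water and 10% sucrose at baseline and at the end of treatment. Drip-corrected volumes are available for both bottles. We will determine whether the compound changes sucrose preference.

An unfamiliar intraperitoneal injection shortly before testing can lower preference by increasing water drinking, and such designs call for daily vehicle injections until water intake settles. These mice were dosed through their food and never injected, so that concern does not apply and the existing baseline stands.

We will calculate preference as 100 × sucrose / (sucrose + water) and compare final values between groups in a linear model adjusted for baseline. We will report the treatment difference and its 95% confidence interval, alongside the intake of each fluid.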